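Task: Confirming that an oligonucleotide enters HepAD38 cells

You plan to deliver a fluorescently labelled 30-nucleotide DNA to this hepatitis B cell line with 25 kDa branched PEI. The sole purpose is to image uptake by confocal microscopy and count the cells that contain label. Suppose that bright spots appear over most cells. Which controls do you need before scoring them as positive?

Action: Establish that the fluorescence lies inside the cells. Wash off loose complexes, mark the cell boundary and take optical sections, so that material stuck to the surface is not counted. Set the background with unlabelled cells, include labelled oligonucleotide without carrier, and hold the acquisition settings constant across wells.

Choice of carrier: This combination of cells and reagents does cause trouble when the readout is secreted hepatitis B surface antigen (HBsAg). Branched PEI bound to unmodified, non-targeting DNA of 30–40 nucleotides reduces HBsAg in HepAD38 medium by around half, although each component is inactive separately. For that reason, HBsAg knockdown experiments with such single strands should use X-tremeGENE 9 or One-step DNA Transfecter, together with a non-targeting control.

Your experiment asks only where the label goes. No conclusion rests on HBsAg, so there is no reason to replace the carrier or add an antigen assay.

Resolution: Stay with PEI, apply the ordinary imaging controls and score the cells that show internal signal above background.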